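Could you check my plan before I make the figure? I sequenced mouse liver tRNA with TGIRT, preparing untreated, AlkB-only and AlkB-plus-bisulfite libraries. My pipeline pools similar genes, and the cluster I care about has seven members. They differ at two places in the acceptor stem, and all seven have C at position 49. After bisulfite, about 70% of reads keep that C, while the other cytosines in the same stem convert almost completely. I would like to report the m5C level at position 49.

All seven members encode C49, so your pooled count can be read directly. Pooling creates false retention when some expressed members encode U at the queried position. A modified uridine, probably acp3U around position 20, survives AlkB and is often read as C after TGIRT. Your genes differ only elsewhere, so that cannot happen here.

Calculate C/(C+T) in the bisulfite library, with no mixture correction. Position 49 is an established site, and the converted neighbours argue against incomplete conversion. Report about 70% m5C.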